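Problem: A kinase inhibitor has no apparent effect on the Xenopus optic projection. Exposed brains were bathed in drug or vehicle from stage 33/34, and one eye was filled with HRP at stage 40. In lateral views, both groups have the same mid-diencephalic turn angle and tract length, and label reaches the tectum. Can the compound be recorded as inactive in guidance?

First measure how much of the tract gets through. Many axons can stall at the turn while the rest continue normally, and those survivors supply your angle, length and arrival scores.

On blinded images of every well-filled brain, divide the tract's greatest width beyond the turn by its width at the turn, measuring perpendicular to its course. Compare with vehicle-treated siblings, which should be near 1. A strong stall can roughly halve the ratio. Since width only approximates axon number, confirm that low values reflect downstream thinning, with axons ending at the turn.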